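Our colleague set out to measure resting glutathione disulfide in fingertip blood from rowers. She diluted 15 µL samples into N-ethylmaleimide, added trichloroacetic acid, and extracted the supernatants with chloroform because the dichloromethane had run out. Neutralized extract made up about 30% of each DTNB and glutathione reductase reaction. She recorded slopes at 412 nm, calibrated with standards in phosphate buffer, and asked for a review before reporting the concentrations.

These concentrations are probably less than half the true values. Blocking thiols promptly was right, and the N-ethylmaleimide did have to come out. However, chloroform extraction itself suppresses the reductase, most likely because some solvent stays in the aqueous phase. Her standards ran at full speed while her samples were held back.

Restocking dichloromethane would help little, since it also costs about half the rate. Ethyl acetate is the worst of the three. Extracting the standards would make the calibration fair, yet leave faint resting signals close to the blank.

She should repeat the work with 1-octanol, which leaves about 95% of the activity and needs no drying step. Each 150 µL of supernatant gets three two-minute shakes with fresh 750 µL portions. After each, she should spin for 30 seconds at 10,000 × g and remove the upper layer, remembering that chloroform sat underneath.

Standards need identical handling. Before collecting more blood, she should confirm that a processed standard runs nearly as fast as one in buffer, and that the lowest runs at least three times as fast as the blank.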